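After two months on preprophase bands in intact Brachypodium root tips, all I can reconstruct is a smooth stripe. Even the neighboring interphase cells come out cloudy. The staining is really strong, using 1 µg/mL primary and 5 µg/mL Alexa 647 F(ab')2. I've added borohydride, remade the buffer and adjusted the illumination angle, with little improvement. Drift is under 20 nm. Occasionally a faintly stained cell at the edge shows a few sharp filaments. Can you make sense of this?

Your staining is probably too strong for dSTORM. Overlapping blinks and out-of-focus label blur the filaments, which explains why faint cells work and even interphase cells look cloudy. Edge cells also have less tissue behind them, so compare bright and faint neighbors at equal depth.

Keep the primary at 1 µg/mL and try the F(ab')2 at 1, 0.3, 0.1, 0.04 and 0.02 µg/mL. Whole roots can need as little as 0.04 to 0.1 µg/mL, though that doesn't hold in every lab, so check it in Brachypodium. Leave the 405 nm laser off initially, wait for separate blinks, and collect at least 40,000 frames from epidermal cells touching the coverslip. Choose the dilution giving sharp, continuous interphase filaments, then image bands at their outer cortical face. If labeling turns patchy, go back up a step, or try one part labeled to four parts unlabeled secondary, keeping the labeled amount low.

If haze survives dilution, squash the tips to release cells, or section them, watching for broken microtubules. The tightest bundles may remain unresolved even then.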